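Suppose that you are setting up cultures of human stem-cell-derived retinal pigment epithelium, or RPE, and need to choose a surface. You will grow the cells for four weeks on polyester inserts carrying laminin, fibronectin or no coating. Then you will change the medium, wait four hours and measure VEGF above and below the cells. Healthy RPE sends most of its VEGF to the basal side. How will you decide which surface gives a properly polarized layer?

You will want to pick the largest basal:apical ratio, so let me tell you what happens with pig cells. In primary porcine RPE at day 28, on polyester in 10% serum, that four-hour ratio is roughly flat on laminin and reversed on poly-D-lysine. Bare inserts show basal bias more often. Yet the membrane protein bestrophin-1, BEST1, is correctly basolateral on all three. Follow VEGF alone and you can throw out a surface that supports polarized membranes. Whether your human cells do the same is unsettled, so start from the porcine procedure and check it as you go.

First, make laminin your working choice. Apply 20 µg/mL at 100 µL/cm². If your line is grown with serum, seed in 10% and drop to 5% after three days. In pig cells, that roughly triples day-28 resistance compared with laminin left in 10%, although about a fifth of cultures never become confluent. Seed spares.

Second, multiply each VEGF concentration by its chamber volume. Equal concentrations in 1 mL above and 1.5 mL below mean one and a half times as much VEGF below. If the amounts are still level, the first thing to try is an added 24-hour collection on the same coated and bare inserts, though it is an unproven remedy.

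Third, and this matters most, look at BEST1 before you drop any surface. Stain 10 µm cryosections at day 28 and image them at 63×. Divide basolateral intensity per area by apical intensity per area. Anything above one indicates basolateral enrichment. Do this in your final medium, because localization in 5% serum has yet to be established even for pig cells.

Finally, report that index beside VEGF, without using it as a league table, since it separates few surfaces. Among those with basolateral BEST1, choose by transepithelial resistance and morphology.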